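A hasty breeder would call any marmoset with fluorescent sperm a transgene carrier. Yet a carrier's brother can have glowing sperm with no detectable transgene in their DNA. Littermates exchange blood stem cells before birth, and the sibling's immune cells possibly deposit the protein.

A similar mistake arises in liposomes, tiny membrane sacs, when an enclosed enzyme makes a nucleotide needed to copy its own gene. Copying seems to prove activity, but inactive genes in neighbouring sacs multiply too, probably because the nucleotide leaks.

The routes differ, but in each case the evidence turns up where the thing it stands for is missing.

Worked case.

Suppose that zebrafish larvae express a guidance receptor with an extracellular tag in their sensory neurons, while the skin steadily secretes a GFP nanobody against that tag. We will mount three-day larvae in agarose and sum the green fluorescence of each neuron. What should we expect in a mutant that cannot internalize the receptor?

Green stands for surface receptor, as glowing sperm stood for a gene and copying for an enzyme, and it too has time to move beyond what it represents. Here label and receptor enter the cell together, so keeping neighbours apart would not help. Internal fluorescence would inflate the wild-type surface estimate, and the mutant could seem to have lost surface receptor.

A continuously supplied nanobody records past exposure, so blocking uptake can dim a cell. With surface signal S, internalization rate constant k and internal fluorescence lifetime T, the steady total is S(1 + kT). If kT is 3, a complete block dims the neuron unless S at least quadruples.

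Dimming occurs with the worm receptor DMA-1, but in fish it is only a suspicion. First compare summed punctate and diffuse green in wild type, and test the puncta against an endosome marker. If endosomes dominate, predict dimmer mutants with fewer puncta. If the plasma membrane dominates, they may brighten.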